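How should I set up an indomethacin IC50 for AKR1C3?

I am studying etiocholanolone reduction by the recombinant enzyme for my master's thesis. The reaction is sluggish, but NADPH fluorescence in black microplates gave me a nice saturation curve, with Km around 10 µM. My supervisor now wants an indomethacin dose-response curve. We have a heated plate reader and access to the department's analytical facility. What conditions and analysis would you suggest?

Use stopped reactions and measure the product by GC-MS. Your saturation curve does not validate fluorescence for this job. Indomethacin dims NADPH, while inhibition and low substrate flatten an already small slope. Blanks can then decline faster than complete reactions, so subtraction yields negative activities. Errors can also run well above 100%. An NADPH calibration at each dose merely rescales a negative rate, and you cannot add much enzyme before reaching the low-micromolar IC50.

1. Obtain authentic 5β-androstane-3α,17β-diol, the sole product of this reaction.
2. Set up triplicates at pH 7.4 with about 1 µM enzyme, 12 µM NADPH and 0.1–100 µM indomethacin. Include solvent-matched uninhibited controls and enzyme-free blanks containing drug.
3. Warm for three minutes at 37 °C and start with 7 µM etiocholanolone.
4. Stop each reaction after about 1000 seconds with 200 µL cold acetonitrile, having checked linearity in a pilot time course. Samples can wait at −20 °C.
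5. Add methyltestosterone as internal standard and pellet the protein. Mix the supernatant with 1 mL buffer and extract with 5 mL tert-butyl methyl ether.
6. Dry the extract, then heat for 30 minutes at 75 °C in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
7. Inject onto a nonpolar column. Make sure substrate and product separate, because they elute close together.
8. Calibrate product/internal-standard area ratios with 1/x weighting, and quantify only peaks with signal-to-noise of at least 10. Blanks should show no diol.
9. Calculate v = [product]/time and express it as a percentage of the uninhibited rate. Fit activity = 100/[1 + ([I]/IC50)^h], where h is the slope factor.

If you later derive Ki, say which readout supplied Km, since the two can disagree. Support for this advice is limited to this enzyme, substrate and drug, and does not cover more elaborate optical corrections. You can check it by recording fluorescence in the wells you subsequently extract.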